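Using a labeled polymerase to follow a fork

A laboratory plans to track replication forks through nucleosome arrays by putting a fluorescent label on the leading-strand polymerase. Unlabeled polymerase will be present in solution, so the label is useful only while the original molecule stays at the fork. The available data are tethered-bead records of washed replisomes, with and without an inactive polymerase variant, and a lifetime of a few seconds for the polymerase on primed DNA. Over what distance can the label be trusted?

The tempting estimates are to multiply the lifetime by fork speed, or to convert shortening by the variant into an exchange rate. The first fails because helicase contacts can extend residence from seconds to minutes. The second assumes that the variant only competes, although it may also bind and stabilize the helicase. A working model for run length is

L ≈ v/(k₀(c) + k_ex·c),

where v is speed, c is variant concentration, k_ex is the displacement constant and k₀(c) is the spontaneous stopping rate. If k₀ falls as c rises, runs can lengthen. The first step below matters most, because it helps separate these effects.

1. Compare no free polymerase with matched concentrations of active and inactive enzyme, using a variant that also lacks exonuclease activity. Shorter runs with inactive than active enzyme suggest displacement. Equal lengthening suggests stabilization.
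2. Add the variant to helicase alone. Longer unwinding supports stabilization, and the unwinding speed helps identify events that are not synthesis.
3. Score uninterrupted runs and total lengths separately. Count at least three seconds below one tenth of the mean rate as a pause. Estimate resolution from inactive tethers and exclude unresolved bins from exponential fits.
4. Look for restarts when only the variant is free. These indicate that the original enzyme stayed through the pause.
5. Assemble with the variant and supply active enzyme. Failure to rescue argues against exchange.
6. Follow bulk products with saturating variant. Normal growth that halts near the unchallenged single-molecule total length suggests replacement after dissociation and confirms that the variant competes.

If the results favor retention, use the unchallenged total length as a rough tracking distance, subject to photobleaching. If they favor displacement, expect a shorter distance as free polymerase increases. Test at the concentration intended for imaging and recheck on nucleosome arrays, since retention may not carry over. Run lengths provide only indirect evidence that extra polymerases bind.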